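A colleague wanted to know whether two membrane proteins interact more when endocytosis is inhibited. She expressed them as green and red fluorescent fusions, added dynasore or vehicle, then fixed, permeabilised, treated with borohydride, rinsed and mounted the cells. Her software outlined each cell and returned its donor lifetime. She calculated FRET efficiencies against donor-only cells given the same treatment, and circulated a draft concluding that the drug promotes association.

The inhibitor she chose, dynasore, is itself a green and red emitter. It can withstand every processing step she used and diffuse throughout the mountant, where automatic outlining hides the telltale glow. Its fast decay can bring apparent eGFP lifetime from around 2 ns to below 1 ns, resembling very strong transfer.

Her matched reference looks careful, but dimmer cells contain proportionally more drug light. A difference in expression can therefore become an apparent interaction.

She should reopen the unmasked images and compare absolute donor-only lifetimes with and without drug. Because the interference is poorly characterised across doses and washes, she also needs identically processed cell-free and untransfected samples, which ideally come first. Drug-added counts in untransfected cells over total counts in expressing cells give the contaminating fraction. For a 0.7 ns contaminant, spurious efficiency against a clean donor is about 0.65 times that fraction.

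If this approaches her expected effect, she should repeat with dynamin knockdown. I would also request acceptor anisotropy under polarised donor excitation, since a fall supports transfer and a rise suggests immobilised compound.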